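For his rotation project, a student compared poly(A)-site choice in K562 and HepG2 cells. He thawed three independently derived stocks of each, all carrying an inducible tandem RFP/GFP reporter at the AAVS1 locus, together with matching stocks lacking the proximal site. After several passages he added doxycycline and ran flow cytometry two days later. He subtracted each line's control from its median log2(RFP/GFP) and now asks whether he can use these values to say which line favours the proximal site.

He can use them. Comparisons like this can mislead when the reporter is read from freshly transfected plasmid, which may make distinct lines appear similar despite well-behaved controls. The remedy in that case is genomic integration, for example with piggyBac. His cassette already sits in a chromosome at AAVS1, in established stocks, so there is no reason to rebuild it.

His calculation is also the usual one. The medians should come from RFP-positive cells, and subtracting the matching control accounts for differences in how the lines translate the two proteins. He should plot one corrected value per independently derived stock and give the difference between line means with a confidence interval. If the lines separate, the one with the higher value uses the proximal site more.

That conclusion describes this reporter at this locus. To extend it to the cells' own transcripts, he can make the routine comparison with proximal-to-distal ratios from a multigene RT-qPCR panel that includes some intronic sites.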